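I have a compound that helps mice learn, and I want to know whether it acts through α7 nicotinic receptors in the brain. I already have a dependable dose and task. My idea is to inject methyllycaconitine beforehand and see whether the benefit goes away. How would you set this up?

Pick your antagonist by how much brain α7 it actually occupies. Even at 10 mg/kg, systemic methyllycaconitine may reach under a fifth, so a surviving benefit would settle nothing. Try NS-6740 at 10 mg/kg subcutaneously, which can occupy almost all of it, 10 minutes before a low effective dose of your compound.

Results vary among labs, so first measure forebrain radioligand binding in separately dosed mice. The occupied fraction is 1 − (treated specific binding/vehicle specific binding). Continued benefit argues against α7 only when that fraction is close to one.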